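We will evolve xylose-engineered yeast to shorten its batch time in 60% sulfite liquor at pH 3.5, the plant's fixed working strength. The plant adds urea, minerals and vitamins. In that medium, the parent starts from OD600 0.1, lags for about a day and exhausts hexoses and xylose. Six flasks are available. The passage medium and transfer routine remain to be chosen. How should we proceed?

Comments: A lean production recipe can restrict what cells accomplish, and hence what evolution rewards. Yeast that stalls before its last sugar can become tolerant without improving on xylose, probably through undernourishment, which is the reason for giving such lines yeast extract. That problem requires an early stall, however. Your parent already finishes xylose at the final liquor strength, so each full passage includes that phase. Use the plant's medium.

1. Start all six lines in 60% liquor with the usual urea, minerals and vitamins.
2. Transfer at the end of each batch, restarting at OD600 0.1 or less.
3. Compare isolates with the parent in that medium by time to sugar exhaustion.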